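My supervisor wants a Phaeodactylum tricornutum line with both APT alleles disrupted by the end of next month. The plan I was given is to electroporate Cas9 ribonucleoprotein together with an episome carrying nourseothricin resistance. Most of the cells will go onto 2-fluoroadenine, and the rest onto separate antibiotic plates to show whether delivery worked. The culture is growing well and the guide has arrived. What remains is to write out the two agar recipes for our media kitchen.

The recipe that matters most is the knockout agar. I will order half-salinity L1 with 10 µM 2-fluoroadenine plus 5 µg/ml adenine. From the pathway alone I would never have asked for adenine, as the mutants make purines from scratch and no longer have APT to recycle it. Its toxicity to the parent strain would have put me off too. Yet leaving it out sacrifices a substantial share of recoverable knockouts, and including it still gives effective selection.

The nourseothricin plates are different, because many transformants there will retain APT and could be harmed. I will drop adenine to 1 µg/ml for those, which is a compromise rather than a known optimum. The maintenance medium gets none.

Since the benefit has had little independent checking, I will also request some drug plates without adenine. Equal aliquots from the first electroporation will show me which version gives more genotyped knockouts, and a mock without guide should leave both blank. I am allowing two days before selection, upwards of two weeks for colonies, and then time to restreak and sequence both alleles.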